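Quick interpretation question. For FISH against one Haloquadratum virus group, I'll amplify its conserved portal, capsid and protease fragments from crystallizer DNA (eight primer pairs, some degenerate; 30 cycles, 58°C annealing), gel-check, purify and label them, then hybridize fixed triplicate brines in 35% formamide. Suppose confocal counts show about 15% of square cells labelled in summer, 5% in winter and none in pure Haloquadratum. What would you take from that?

I'd take it that this virus group infects square cells in the crystallizer, and that detectable infection is about three times as common in your summer samples, assuming the triplicates agree.

I did wonder whether degenerate primers on mixed DNA could give you probes for something else. But an unrelated product would have to amplify at 58°C, pass as the expected size on the gel, and then find enough matching DNA inside square cells to give a signal. Portal, capsid and protease primers make that unlikely, and the most obvious wrong target, ordinary host DNA, should have lit up your pure Haloquadratum. Close viral relatives may hybridize, but that's what you want from a group-level probe, so I'd accept the labelling.

I'd report 15% and 5% as the fractions of square cells containing detectable DNA from this group. They may be underestimates, since early infections carry few genome copies. They also measure prevalence at sampling, so the summer rise could reflect more frequent infections or longer-lasting ones.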